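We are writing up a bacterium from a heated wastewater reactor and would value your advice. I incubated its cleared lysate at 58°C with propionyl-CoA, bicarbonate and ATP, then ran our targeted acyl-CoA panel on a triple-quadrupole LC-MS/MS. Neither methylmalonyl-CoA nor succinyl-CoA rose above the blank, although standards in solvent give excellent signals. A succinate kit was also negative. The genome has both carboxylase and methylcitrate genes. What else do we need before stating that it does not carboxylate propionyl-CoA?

That statement could declare an active enzyme absent. At 58°C, lysate may hydrolyze methylmalonyl-CoA almost as soon as it forms. Your transitions select intact CoA esters, so they miss the released methylmalonate. Hydrolysis can also remove the product before the mutase acts, leaving no succinyl-CoA or succinate. Search for methylmalonate itself, labeled from bicarbonate.

1. Incubate lysate at 58°C in 100 mM Tris, pH 7.8, containing 40 mM NaH¹³CO₃, 1 mM propionyl-CoA and 5 mM each of ATP, MgCl₂ and dithioerythritol. Prepare one control without ATP and another without propionyl-CoA.
2. Stop portions at 0, 5 and 10 minutes, for example in cold acetonitrile. Remove the protein and evaporate under nitrogen. Do not heat with acid, which can decarboxylate the product.
3. Add equal volumes of MTBSTFA and anhydrous acetonitrile, and hold at 70°C for 30 minutes.
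4. Run GC-MS, recording the [M−57]⁺ ions at m/z 289 for unlabeled methylmalonate and 290 for labeled. Inject methylmalonate and succinate standards to tell these isomers apart by retention time.
5. Calculate the excess label as area(290) − r × area(289), where r is the 290/289 ratio of the unlabeled standard, roughly 0.24. An excess that grows only in the complete mixture shows carboxylation. It remains qualitative until you calibrate recovery and account for surviving thioester and later products.
6. Separately, add authentic methylmalonyl-CoA to lysate at 58°C and follow its fate. Experience with this approach is narrow, and whether the hydrolysis is chemical or enzymatic is unsettled, so this checks that it suits your organism. Conversion to methylmalonate would explain your blank panel. If the ester persists, your panel is adequate and the blank has another cause. If it vanishes without giving methylmalonate, trace downstream products.

The methylcitrate genes cannot settle the question, because cells can carry a pathway without using it.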